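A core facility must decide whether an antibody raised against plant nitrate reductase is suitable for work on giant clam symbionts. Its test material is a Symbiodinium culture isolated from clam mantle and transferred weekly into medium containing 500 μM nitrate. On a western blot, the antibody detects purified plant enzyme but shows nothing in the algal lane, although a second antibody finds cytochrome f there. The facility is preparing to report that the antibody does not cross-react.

The right test follows from what produces a band. Within the linear range, approximately:

Signal = cells loaded × enzyme per cell × recovery × antibody response.

Cytochrome f shows that algal protein reached the membrane, and the plant standard shows that detection works. The blank could still reflect either poor recognition or very little enzyme per cell.

Growth on nitrate seems to exclude the second explanation, but Symbiodiniaceae growing steadily on plentiful nitrate often contain too little nitrate reductase to detect. Perhaps a small pool suffices, although that is untested. To judge recognition, we must first make the enzyme abundant. It accumulates when starved cells meet nitrate again, which leads to these steps.

1. The response needs prior depletion. Save a replete sample, then move at least three exponentially growing cultures into nitrogen-free medium for four days.
2. A rise needs a reference. Sample the depleted cells, then split each culture among 500 μM nitrate, 500 μM ammonium and no nitrogen. Keep ammonium out of the nitrate flasks because it suppresses the signal.
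3. Darkness weakens induction, so provide about 150 μmol photons per square metre per second.
4. The protein appears within hours and can vanish within hours of nitrate removal. Harvest at three and six hours, and process promptly.
5. Loading varies, so calculate R = (band near 110 kDa − background) / (cytochrome f band near 32 kDa − background). Run the plant standard alongside.

If R rises reproducibly with nitrate, the original blank probably reflected low abundance. Confirm the band by peptide competition or mass spectrometry, and keep that extract as a positive control. If the lanes stay blank, check extraction and pilot other depletion and sampling times, since these timings rest on very few strains. Only then does poor recognition become a reasonable verdict.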